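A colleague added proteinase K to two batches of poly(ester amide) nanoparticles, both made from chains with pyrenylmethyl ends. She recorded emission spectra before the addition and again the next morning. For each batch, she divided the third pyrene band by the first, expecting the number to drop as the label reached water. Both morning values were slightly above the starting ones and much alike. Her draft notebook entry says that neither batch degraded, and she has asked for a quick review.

Her spectra do not support that conclusion. In these particles, I_III/I_I starts at a water-like value, about 0.61, and degradation raises it to about 0.67–0.69. It can then partly fall back, so similar overnight readings can conceal very different rates. She should repeat the run, reading every few minutes at first and regularly thereafter, and plot R(t) − R(0), where R = I(387 nm)/I(376 nm). A rise absent from enzyme-free controls indicates degradation. The batch that peaks sooner degrades faster, although its peak does not mean that breakdown is complete.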